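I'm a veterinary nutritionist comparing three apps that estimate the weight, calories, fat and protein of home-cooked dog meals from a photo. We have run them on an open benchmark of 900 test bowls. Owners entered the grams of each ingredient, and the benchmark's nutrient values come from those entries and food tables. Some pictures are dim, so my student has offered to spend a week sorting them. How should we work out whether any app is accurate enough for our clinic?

Spend that week auditing the owners' entries first, without the app outputs in view. If someone typed 1500 g for 150 g of lamb, every app will be penalised for seeing a normal dinner. A handful of such bowls can noticeably raise average error and stretch agreement limits severalfold, even tenfold, so you could reject a useful app. Removing dim test pictures is likely to help far less.

Start with a table of quartiles, standard deviation, minimum and maximum for all four targets in each split. A long upper tail is expected, since some dogs are huge. You are looking for meals that could not fit in the bowl.

Next, set each ingredient against its typical amount, and see whether the ingredients add to the declared totals. Calories can be badly inflated even when the declared meal weight looks fine.

Open the photo for anything flagged. Change a weight only when independent evidence supports it, such as an unmistakable misplaced decimal, and then rebuild the mass and every nutrient. A mastiff's real dinner stays in. Records beyond repair come out of the corrected copy. Write down each change.

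Then evaluate each app on both copies. Let d be prediction minus reference:

- Mean absolute error (MAE) is mean(|d|).
- Percentage error is 100 × MAE / mean(reference), using that copy's own mean.
- Bland–Altman limits are mean(d) ± 1.96 × SD(d).

Publish the results side by side, saying how many bowls were altered or excluded. Use the original for comparison with the literature and the corrected for your clinical decision. I can't predict the gap, which depends on the ingredients affected. If the test labels prove clean, score once.

Finally, examine the Bland–Altman plots for lone points still driving the limits, and revisit bowls all three apps miss. These may hide unlisted oil or just be hard, so disagreement alone is no reason to delete them.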